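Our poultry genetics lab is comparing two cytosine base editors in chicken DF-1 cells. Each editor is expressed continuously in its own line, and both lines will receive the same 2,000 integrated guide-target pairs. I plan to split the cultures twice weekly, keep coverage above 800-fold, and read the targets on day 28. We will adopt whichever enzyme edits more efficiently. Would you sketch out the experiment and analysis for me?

A quick verdict from day 28 could favor the weaker enzyme. If an editor burdens cells, those with low activity can spread and dilute its permanent edits, however good your coverage. Falling values and diverging replicates can appear after about three weeks.

Center the comparison on days 10–17 instead. That interval comes from a single human line, and toxicity is only a suspected cause, so test the timing for both editors. Infect each line at least twice independently, and freeze cells on days 3, 6, 10, 14, 17, 21 and 27.

Discard guides below 100 reads in any compared sample. Follow average C-to-T editing at protospacer positions 4–8, along with correlations between replicates and neighboring days. For each editor, accept consecutive harvests that agree and sit near its peak, stopping when editing or agreement drops.

Pool those harvests within each replicate as total edited reads over total reads for every guide and position. Merge replicates once correlation and mean squared differences look acceptable. Finally, divide by each guide's correctly paired fraction, obtained from early joint sequencing of guides and targets, and compare the enzymes.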